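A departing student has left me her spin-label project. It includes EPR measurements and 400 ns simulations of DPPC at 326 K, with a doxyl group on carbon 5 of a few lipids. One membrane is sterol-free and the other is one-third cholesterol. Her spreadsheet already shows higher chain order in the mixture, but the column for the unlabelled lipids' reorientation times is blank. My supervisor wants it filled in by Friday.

It is tempting to convert her order values using a cone model and one diffusion coefficient. That would guarantee shorter times with cholesterol, although reduced diffusion can cancel the effect of the tighter cone. The likelier outcome is a far more ordered segment relaxing about as quickly as before. Nor can the doxyl fill the column, since it may slow twofold when its neighbours hardly do.

So I return to the coordinates. My host vector u is the unit normal to the two C–H bonds at sn-2 carbon 5. Its probe counterpart is normal to the two N–C bonds. For each, I average [3(u(0)·u(t))² − 1]/2 over molecules and starting frames and confirm that it flattens. Then I fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², leaving order and times free in each membrane. The blank column gets wτ1 + (1 − w)τ2, with S beside it.

Converged predicted spectra can test the probe against her measurements. Not every group finds this pattern, so I'll also seek NMR relaxation data to test the host.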